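Seeing a palmitate-linked oligonucleotide in plasma's albumin-sized fraction, a hasty reader concludes that only albumin could be carrying it. Yet that peak can persist without albumin, possibly because other proteins of about that size grip the drug.

Similarly, a blot signal near tubulin suggests that a mutant TTLL11 enzyme still modifies tubulin, when it may come from an unidentified neighbouring protein. In both cases, an address with several possible occupants is treated as a name.

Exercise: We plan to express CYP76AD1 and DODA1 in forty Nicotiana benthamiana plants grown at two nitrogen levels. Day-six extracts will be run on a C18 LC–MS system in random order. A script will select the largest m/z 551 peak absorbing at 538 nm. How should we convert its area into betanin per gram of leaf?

Solution: The script specifies another shared address, with betanin assumed to live there as albumin and tubulin were. Gomphrenin I satisfies both filters, so the conversion could greatly overstate betanin in all forty plants.

Without an introduced glucosyltransferase, the sparse evidence points to gomphrenin I as the largest peak, probably because a host enzyme glucosylates betanidin at position 6 instead of 5. Before calculating anything, run both standards, confirm that they resolve, and spike each into a representative extract. Give the script a separate retention window and calibration curve for each isomer. Then multiply each concentration by extract volume, divide by leaf mass, and report the two pigments under their own names.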